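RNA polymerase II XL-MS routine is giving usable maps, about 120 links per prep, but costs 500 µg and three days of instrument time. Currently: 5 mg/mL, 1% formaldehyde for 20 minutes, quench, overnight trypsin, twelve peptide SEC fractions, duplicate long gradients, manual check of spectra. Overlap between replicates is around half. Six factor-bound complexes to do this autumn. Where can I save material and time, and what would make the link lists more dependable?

I'd cut fractions and duplicate injections, and replace the 1% formaldehyde with an MS-cleavable linker. Half overlap is common, but formaldehyde's varied, reversible chemistry makes links unusually hard to assign. At 1% it can also aggregate concentrated purified protein within minutes, so even reproducible links may come from damaged complexes. Check yours against an untreated sample by DLS or SAXS.

1. Check which SEC fractions supplied your unique links. Three or four early ones probably hold most. Single two-hour runs of four fractions from three independent reactions take about a day.

2. Pilot DSSO or DSBU, whose diagnostic fragments make identification more reliable. Start with 50 to 100 µg at 1 mg/mL in HEPES, with 0.5 to 2 mM fresh linker for 30 to 45 minutes at room temperature. Quench with 20 to 50 mM Tris. Choose the dose by gel and mass photometry, avoiding polymerase dimers.

3. Digest with Lys-C then trypsin, select charges 3 to 8, and use stepped HCD around 21, 27 and 33%.

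4. Control FDR at 1% at the residue-pair level, treating interprotein links separately. Keep links found in two of three reactions, and manually inspect only those underpinning conclusions.

5. Benchmark on polymerase alone before committing the six complexes. Most core links should span under 30 Å between alpha carbons, though aggregated samples can pass this test too.

BS3 is a good alternative if your software favours noncleavable linkers. Keep formaldehyde for fleeting contacts, at 0.1% for 10 to 20 minutes, accepting fewer links. Search both 12 and 24 Da additions and avoid heating.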